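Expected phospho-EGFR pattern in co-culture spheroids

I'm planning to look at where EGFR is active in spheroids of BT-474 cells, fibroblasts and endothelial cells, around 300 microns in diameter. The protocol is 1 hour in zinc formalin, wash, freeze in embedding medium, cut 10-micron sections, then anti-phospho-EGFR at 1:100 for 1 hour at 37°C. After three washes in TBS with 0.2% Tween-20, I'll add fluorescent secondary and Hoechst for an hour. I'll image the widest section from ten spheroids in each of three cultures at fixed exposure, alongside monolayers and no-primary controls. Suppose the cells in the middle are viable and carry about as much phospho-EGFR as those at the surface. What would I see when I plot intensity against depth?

Let's compare the distances each reagent must travel with the time it gets. We might worry that antibody will be captured by the outer cells and never reach the core, producing a false bright rim. That can happen in intact spheroids, where it must cross 150 microns of tissue. But we cut before staining, so the centre and edge lie equally exposed, with only 10 microns to cross. Since diffusion time scales with distance squared, that is roughly 200 times faster, and an hour is ample. Any shortage of antibody would affect the whole cut face alike.

The fixative does have to enter the intact spheroid, so could the core lose its phosphate first? Taking a rough diffusion coefficient of 500 square microns per second, formaldehyde covers 150 microns in about a minute, or a few minutes if hindered. Crosslinking is slower and will be incomplete at an hour, but the core's exposure is almost the same as the rim's. Phosphotyrosine can turn over in minutes, so a slight central loss is possible, but so brief a lag is unlikely to produce a dark core.

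We should therefore see an approximately flat plot of intensity against depth, above the no-primary background, with central cells about as bright as surface cells. There may be local bumps from membranes and patches of different cell types, and a dip where the outermost pixels include empty space, but we should not expect a systematic fall towards the centre.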